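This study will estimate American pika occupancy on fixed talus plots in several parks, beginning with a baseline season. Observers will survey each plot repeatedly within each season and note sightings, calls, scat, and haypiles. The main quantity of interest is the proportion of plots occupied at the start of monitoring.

**Records.** Each sign will be scored 0 or 1 per plot and survey, because scat and haypile counts fit poorly. Old sign will be excluded.

**Grading.** Sightings, fresh mucus-bound scat, and fresh scat accompanied by a fresh haypile will be assumed unambiguous. Calls, fresh haypiles, and other fresh scat will be ambiguous.

**Models.** The usual pooled analysis admits no false detections. Allowing true and false detection rates for each sign lowers estimated initial occupancy by about a quarter, a dependence that the pooled figure alone would conceal. We will therefore fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where y_s is the record for sign s, z is the plot's occupancy that season, and p_s and f_s are the true and false detection probabilities. True detection will also vary by park. One fit will fix f_s at zero for unambiguous observations only, and another will fix it at zero throughout. Both will be repeated under stricter grading and alternative priors.

**Reporting.** Because it is not established which model is more accurate, both baseline estimates will appear, with intervals, as primary results.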